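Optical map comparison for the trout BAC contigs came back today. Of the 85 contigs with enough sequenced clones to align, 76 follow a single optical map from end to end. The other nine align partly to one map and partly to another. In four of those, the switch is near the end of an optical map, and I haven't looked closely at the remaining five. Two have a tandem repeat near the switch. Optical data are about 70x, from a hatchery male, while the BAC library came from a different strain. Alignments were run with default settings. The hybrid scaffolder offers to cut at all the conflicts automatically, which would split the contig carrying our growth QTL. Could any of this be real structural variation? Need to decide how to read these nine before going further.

Some could be real, but my best bet is mostly map breaks and BAC misjoins. The four switches near map ends are probably just optical map breaks, provided neither map continues past the switch and disagrees with the contig. The two tandem repeats suggest misalignment or a false join, and trout's duplicated regions could also cause either.

I'll hold off automatic cutting, realign more stringently, and inspect all nine junctions, QTL contig first. If these are capillary FPC contigs, those with about 20% or more questionable (Q) clones come next, since false joins sharing many bands can survive the DQer and stricter rebuilds. That warning doesn't hold in every map, so check whether the 76 consistent contigs have lower Q fractions. Few spanning molecules would implicate the optical map. Strong molecule support with only one or two bridging clones would implicate the contig, which I'd then cut.

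Only junctions well supported on both sides count as candidate strain differences. I'll test those against the linkage map, then by junction PCR or long reads in both strains.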